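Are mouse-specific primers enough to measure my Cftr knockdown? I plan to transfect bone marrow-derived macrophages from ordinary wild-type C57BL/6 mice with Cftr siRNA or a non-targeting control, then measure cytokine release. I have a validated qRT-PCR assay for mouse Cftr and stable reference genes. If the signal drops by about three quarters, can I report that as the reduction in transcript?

Yes. Mouse-specific primers mislead when the cells have a second source of CFTR. That happens in bone marrow-derived macrophages from gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice, which express their human rescue transgene while testing negative for mouse Cftr RNA.

Your donors are ordinary wild-type mice, so the mouse gene is the only source, and your assay properly measures what remains. Normalize to your reference genes, compare with the non-targeting control, and report the drop as your transcript knockdown.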